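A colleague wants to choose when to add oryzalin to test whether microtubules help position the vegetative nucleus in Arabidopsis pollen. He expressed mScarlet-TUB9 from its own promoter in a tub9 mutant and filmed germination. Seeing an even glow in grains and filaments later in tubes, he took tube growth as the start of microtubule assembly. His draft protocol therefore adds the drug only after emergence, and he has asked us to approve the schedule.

The schedule risks missing the relevant stage, because hydrated grains already contain microtubules that this reporter does not show. Tagged tubulins remain largely diffuse there, even with a native promoter and matching mutant. Good labelling in tubes does not validate the grain images, and switching to EB1 would not help.

He should establish the timing with LAT52::mCherry-MBD, which carries the fluorophore at the N-terminus of the MAP4 microtubule-binding domain, and add H2B-GFP for the nucleus. He needs a moderately bright homozygous line with filaments in grains and tubes. Germination, growth and fertility should be normal, but he must confirm this. Since reports from different groups are mixed and the domain can bundle microtubules, he should also compare both stages with anti-β-tubulin staining of wild-type pollen.

Next, he should film dry grains in a humid dish and add germination medium containing 0.5% agarose. Filaments should begin forming around the nucleus and sperm cells within about two minutes. If so, the experiment needs a group given 1.5 μM oryzalin from first wetting, alongside solvent controls, with filament loss checked at about 15 minutes.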